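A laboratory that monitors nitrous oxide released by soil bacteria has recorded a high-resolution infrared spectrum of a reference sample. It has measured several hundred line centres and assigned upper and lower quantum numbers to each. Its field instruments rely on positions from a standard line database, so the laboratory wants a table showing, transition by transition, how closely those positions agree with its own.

Do not begin by joining on full quantum numbers. A database can have correct positions, intensities and lower states yet many wrong P/Q/R labels, so the join pairs different transitions. First match its lines to the parent list it was compiled from, using only lower-state assignment, wavenumber and intensity. Where upper labels disagree, choose the allowed level whose trusted energy equals lower-state energy plus wavenumber. Repair branch, upper J and parity, then join. Evidence for this fault is narrow, so count your own disagreements. If they are negligible, join directly.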